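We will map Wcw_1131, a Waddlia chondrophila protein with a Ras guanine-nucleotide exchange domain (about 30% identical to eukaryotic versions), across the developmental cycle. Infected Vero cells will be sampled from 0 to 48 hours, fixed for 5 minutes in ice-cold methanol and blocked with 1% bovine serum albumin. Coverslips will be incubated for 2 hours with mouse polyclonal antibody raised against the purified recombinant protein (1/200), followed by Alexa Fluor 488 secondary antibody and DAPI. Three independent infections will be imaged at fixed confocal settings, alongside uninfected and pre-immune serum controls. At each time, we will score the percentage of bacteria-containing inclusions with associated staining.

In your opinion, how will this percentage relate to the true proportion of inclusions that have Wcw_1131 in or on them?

If I imagine this percentage coming out wrong despite clean controls, my first suspect is antibody binding to something present only in infected cultures. Host Ras exchange factors seem unlikely culprits, since 30% identity leaves few shared epitopes and uninfected cells should reveal such binding. Antibodies against contaminants in the immunogen, such as bacterial chaperones, would escape both controls if they recognized their Waddlia counterparts. However, they would have to be abundant and cross-reactive enough to light up otherwise negative inclusions. With a purified immunogen, I expect the intended response to dominate. A blot of infected lysate would be a useful check if every bacterium stained uniformly at all times.

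Next I wonder whether fixation could remove the target, since negative controls cannot reveal a loss. Methanol extracts lipids and can lose small soluble proteins, but it generally precipitates bacterial and inclusion-associated proteins in place. It also opens the inclusion and bacteria to antibody, and a polyclonal serum is unlikely to lose all its epitopes. Protein dispersed in the host cytosol might be missed, but that pool is outside the quantity being scored. Partial loss would mostly dim a positive inclusion without changing its category.

That leaves the detection threshold. The earliest inclusions contain only one or a few bacteria, so a small amount of protein could go unseen at settings chosen for bright, late ones. Still, immunofluorescence responds to local concentration and routinely detects single bacteria, and DAPI gives me a denominator independent of the antibody. I would expect this to affect mainly borderline inclusions.

On balance, I expect the scored percentage to track the true proportion reasonably closely across the cycle, with some undercounting where the protein is only just appearing. I see no feature of this protein or protocol that should seriously distort it.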